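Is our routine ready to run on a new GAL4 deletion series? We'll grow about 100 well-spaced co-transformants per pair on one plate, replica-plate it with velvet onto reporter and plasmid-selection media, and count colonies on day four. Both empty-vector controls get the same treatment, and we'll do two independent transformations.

Self-activation is the usual concern, but your empty-vector controls will expose it. What caught my eye was that each population gets transferred in one go, since a bulk reading can bury whatever one portion does. Total root counts do this in seedlings moved to fluridone, where extra branches on old root offset missing ones on new root. A true two-hybrid interaction may show in just 5–20% of colonies, so a mixed spot can pass for background and a handful of picks can miss it.

Such masking requires that colonies be merged, or that few be tested. Your velvet keeps about a hundred in their own positions, so each reports for itself. Even at 5%, you would expect around five distinct positives.

Run it as written. Divide the blue, growing colonies by the viable ones, and accept an excess over controls that appears in both transformations.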